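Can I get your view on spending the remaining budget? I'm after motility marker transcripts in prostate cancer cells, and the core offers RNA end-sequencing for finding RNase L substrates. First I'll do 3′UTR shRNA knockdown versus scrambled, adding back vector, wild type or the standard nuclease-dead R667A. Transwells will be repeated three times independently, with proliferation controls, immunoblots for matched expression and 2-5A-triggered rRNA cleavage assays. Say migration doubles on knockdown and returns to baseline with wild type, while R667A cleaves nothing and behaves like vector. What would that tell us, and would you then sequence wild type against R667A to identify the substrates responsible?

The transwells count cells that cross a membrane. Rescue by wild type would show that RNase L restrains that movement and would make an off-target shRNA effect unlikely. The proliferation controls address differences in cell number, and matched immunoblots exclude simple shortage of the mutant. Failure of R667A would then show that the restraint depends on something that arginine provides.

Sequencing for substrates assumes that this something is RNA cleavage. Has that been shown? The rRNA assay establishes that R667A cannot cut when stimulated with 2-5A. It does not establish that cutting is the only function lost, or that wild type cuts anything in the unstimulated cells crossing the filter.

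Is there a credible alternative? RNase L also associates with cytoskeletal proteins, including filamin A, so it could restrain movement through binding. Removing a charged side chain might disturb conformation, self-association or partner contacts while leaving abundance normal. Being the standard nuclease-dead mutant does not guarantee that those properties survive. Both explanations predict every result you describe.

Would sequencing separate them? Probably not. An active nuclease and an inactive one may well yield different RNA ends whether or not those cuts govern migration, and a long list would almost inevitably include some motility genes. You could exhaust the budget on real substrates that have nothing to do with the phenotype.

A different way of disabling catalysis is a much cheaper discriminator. How different must it be? Two changes within one active site could have the same side effect, and their agreement would then mislead me. Preventing activation by 2-5A, which binds in another domain, would leave the nuclease domain unaltered. Changing a single residue that touches the activator seems least likely to disturb anything else.

Whether that protein would still restrain migration is a question for the bench. The experimental evidence is slim, but the 2-5A contact mutant Y312A can suppress migration like wild type despite showing no cleavage, even when R667A fails. That makes the risk real, without establishing that lost binding is the cause.

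I would report only that R667A fails to rescue, and keep the sequencing money until Y312A has gone through the same three transwell repeats with your expression and cleavage controls. If it cleaves nothing in your cells yet restores baseline, cleavage is probably dispensable and I would not hunt for substrates. If both routes to inactivity abolish rescue, I would sequence, treating dependence on cleavage as a better supported hypothesis.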